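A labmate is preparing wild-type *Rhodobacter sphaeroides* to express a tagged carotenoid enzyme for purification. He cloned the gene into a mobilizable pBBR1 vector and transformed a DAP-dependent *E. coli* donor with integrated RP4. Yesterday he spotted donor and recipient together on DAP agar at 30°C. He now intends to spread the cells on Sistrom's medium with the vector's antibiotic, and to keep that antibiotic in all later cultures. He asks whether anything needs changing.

Nothing needs changing. The deciding detail is the pBBR1 vector, which replicates in *Rhodobacter*.

The same host can be troublesome for chromosomal mini-Tn7 insertion. There, transposon and transposase arrive on separate suicide plasmids, and transposition must happen before they are lost. Such a mating can yield no colonies despite RP4 in both donors, which is why one adds a conjugal helper strain and, for better recovery, expresses tnsABCD in the recipient ahead of time.

His cells only have to receive one plasmid and maintain it. There is no transposition step for extra transposase to assist, and an RP4 donor is the standard way to deliver this kind of vector.

He should plate as planned, leaving out DAP so that the donor cannot grow. A few dilutions will give separate colonies, and a recipient-only plate will reveal background resistance. After restreaking, he should confirm the construct by PCR and check for the tagged protein. Continued antibiotic selection is appropriate, since the plasmid can be lost without it.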